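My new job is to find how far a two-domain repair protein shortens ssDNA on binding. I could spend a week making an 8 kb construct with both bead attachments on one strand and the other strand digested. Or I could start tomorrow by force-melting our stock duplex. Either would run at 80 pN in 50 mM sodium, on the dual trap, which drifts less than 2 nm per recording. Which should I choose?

Drift is the first thing anyone would ask about, but 2 nm is negligible on a tether nearly 5 µm long.

What separates the options is that the quick one leaves spare material alongside the part under tension. A weight hanging on one elastic cord rises if a dangling second cord is tied in along its length. Neither cord has been coiled up. Each just has less to carry.

The stock duplex would usually keep its peeled complement, and a protein with two domains might do the tying. I can't tell from its architecture whether it will. But melted duplex can give roughly ten times the shortening of a lone strand, probably for this reason, and I could end up describing a tightly bent complex that doesn't exist.

I'll spend the week. First I'll calculate what coupling alone would give, using the extensible freely jointed chain with a contour length of 0.565 nm/nt, a persistence length of 0.72 nm and a stretch modulus of 800 pN. Going from 80 to 40 pN per strand removes about 0.05 nm/nt, or 400 nm here, with no compaction at all. Then I'll check that the digested tether follows the bare ssDNA curve before adding protein. If its shortening is small, I'll use binding and washout rates to check occupancy, and step down towards 10 pN, where real compaction has less tension to fight.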